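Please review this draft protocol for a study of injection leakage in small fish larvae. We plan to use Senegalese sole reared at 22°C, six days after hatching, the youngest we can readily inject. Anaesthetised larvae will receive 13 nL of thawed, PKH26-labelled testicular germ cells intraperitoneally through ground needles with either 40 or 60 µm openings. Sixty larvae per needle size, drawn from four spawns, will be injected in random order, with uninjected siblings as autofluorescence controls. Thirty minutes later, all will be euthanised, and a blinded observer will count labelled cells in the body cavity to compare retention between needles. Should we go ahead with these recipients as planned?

Our measurement is the number of red fluorescent cells visible in the body cavity after thirty minutes. We want a low count to mean leakage, so we should ask what else could lower or raise it.

We can start with the recipients. At six days, sole are small, fragile and still premetamorphic, and poor survival over subsequent days could undermine a transplantation study. Here we euthanise them after half an hour, so long-term survival, rejection and gonadal colonisation do not enter the result. Their transparency also helps us count. A 13 nL dose corresponds to a sphere about 0.3 mm across, which is appreciable in a larva a few millimetres long and may drive fluid back through the puncture. That is the leakage we want to study, however, and both groups receive the same volume.

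Gut contents and pigment could resemble labelled cells, but uninjected siblings show us that background. Thirty minutes leaves little time for dye transfer to host cells, and labelled debris from thawing comes from the same suspension in both groups. Cells that die after injection generally keep their membrane label over this interval, so they will not simply vanish from our count.

Could a low count mean that fewer cells went in? Germ cells are roughly 10 µm across or smaller, so a dissociated suspension should pass readily through either opening at the specified volume. Settling, clumping over time and operator fatigue could vary the dose, but random injection order spreads those trends across both needles. Sixty larvae per group from four spawns should accommodate occasional misplaced injections, and blinding protects the counting.

We should go ahead with these recipients as planned. Their age poses little risk to a thirty-minute comparison of retention between the two needles.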